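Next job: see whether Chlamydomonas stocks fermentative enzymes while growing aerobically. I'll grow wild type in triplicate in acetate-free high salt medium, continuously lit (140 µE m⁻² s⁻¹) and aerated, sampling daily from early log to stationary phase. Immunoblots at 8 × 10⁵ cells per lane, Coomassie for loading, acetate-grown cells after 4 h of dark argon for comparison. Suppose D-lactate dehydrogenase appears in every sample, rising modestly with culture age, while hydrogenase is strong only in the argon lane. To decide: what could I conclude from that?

I could conclude that D-lactate dehydrogenase is already stocked during aerobic, photoautotrophic growth, whereas hydrogenase accumulates substantially only under the anoxic comparison conditions. At least part of the fermentative machinery is therefore present ahead of need.

Could the denser cultures be running short of oxygen? That would require respiration to outrun both photosynthesis and aeration. These cells have no acetate to respire, are lit continuously and grow by a process that releases oxygen, so even a self-shaded culture should stay oxygenated with air supplied. The enzyme is also present in early log phase, when oxygen demand is lowest, and the lack of strong hydrogenase in older cultures agrees with their staying aerobic. Hidden anoxia does not explain the bands.

The modest rise with age is per cell, and the Coomassie stain will show whether it simply follows total protein. The argon sample also differs in medium, so I will use it as a positive control without calculating fold induction. I will record D-lactate dehydrogenase protein as present throughout aerobic growth, leaving lactate production to metabolite measurements.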